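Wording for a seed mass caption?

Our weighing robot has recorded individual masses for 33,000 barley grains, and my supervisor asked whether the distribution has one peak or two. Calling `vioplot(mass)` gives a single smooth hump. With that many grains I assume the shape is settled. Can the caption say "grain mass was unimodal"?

Best answer: Run `diptest::dip.test(mass)` and replot with `DataVisualizations::MDplot` before writing that. Default `vioplot` can show one hump for two equal groups roughly 2.5 within-group standard deviations apart, even with tens of thousands of grains, probably because it smooths away the valley. The dip test and other density plots can detect that split. A small p-value counts against unimodality however smooth your violin looks, provided the masses are not heavily rounded. If neither check finds anything, write "no evidence of multimodality" and name both functions.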